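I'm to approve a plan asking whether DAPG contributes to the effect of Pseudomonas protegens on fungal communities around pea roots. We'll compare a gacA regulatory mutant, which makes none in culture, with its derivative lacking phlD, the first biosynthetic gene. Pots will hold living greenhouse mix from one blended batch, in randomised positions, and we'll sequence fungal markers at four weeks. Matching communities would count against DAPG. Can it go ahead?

Most people would worry about patchy starting communities, but blending and randomising should keep those from favouring either strain.

What bothers me is that we close one entrance to a pathway and then look only at its remote consequences. If material gets in another way, nothing changes and the pathway seems idle. Malaria parasites do something like this when they blunt a drug against lipid synthesis by taking a substitute from plasma.

PhlD only provides phloroglucinol. PhlABC turns that into DAPG, and remains active enough to do so without gacA. If roots, neighbours or the mix provide phloroglucinol, both strains could make DAPG and shape the fungi alike, and we'd wrongly clear it. Production in soil is inferred, and I can't be sure of it in our batch, but empty cultures don't exclude it.

So no difference after deleting phlD would be inconclusive. I'll ask for an in-frame phlA deletion in the gacA background, potted alongside the others, with colonisation counts and a complemented control. We'll also grow the three mutants on agar with and without 50 µg/mL phloroglucinol, include solvent and phloroglucinol-only plates, and measure DAPG by HPLC. If only the phlA deletion shifts the community and prevents rescue by feeding, I'll conclude that DAPG probably contributes, using outside precursor.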